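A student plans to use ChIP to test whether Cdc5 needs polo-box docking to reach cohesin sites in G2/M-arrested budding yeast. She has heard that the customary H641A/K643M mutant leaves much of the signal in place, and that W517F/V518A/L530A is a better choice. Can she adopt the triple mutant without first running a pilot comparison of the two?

**1. Can she go straight to the triple mutant?**

Yes. At these sites and this stage, W517F/V518A/L530A eliminates almost all the signal. H641A/K643M keeps about 50–70%, making it a partial loss of function, even though recruitment depends almost entirely on docking to Scc1. A pilot becomes worthwhile if she changes partner, stage or species.

**2. What does the experiment itself require?**

The triple mutant cannot support growth. One solution is to keep wild-type CDC5 under galactose control and repress it with glucose in G1, before release into benomyl. She should include wild-type and untagged controls, compare soluble protein levels by Western blot, and measure cohesin sites on chromosome arms. Subtelomeric signal persists with this allele.

**3. Why should she also mutate Scc1?**

The triple mutant most likely removes cleft contacts that the double mutant retains, though it might instead fold badly, which equal band intensities would not exclude. Scc1-S183A/S194A/S195A/S219A/S220A displaces an unaltered kinase. She should proceed with the triple mutant and confirm with this Scc1 allele, verifying that it still binds chromosomes.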